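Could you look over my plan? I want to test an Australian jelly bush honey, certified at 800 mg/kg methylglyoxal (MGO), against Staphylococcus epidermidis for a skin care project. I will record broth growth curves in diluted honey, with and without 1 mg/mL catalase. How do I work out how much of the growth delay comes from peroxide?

Add matched MGO cultures, with and without catalase, using 8 mg/L for each 1% w/v honey. In rich broth, that much catalase usually shortens the delay from reagent MGO, so check for this with your organism. Whether it happens inside honey is unsettled, but crediting everything to peroxide could overstate its role. Report any rescue, and take the hours catalase removes from the honey delay as your upper estimate. As a first, unvalidated correction, subtract the hours it removes from the MGO delay, stopping at zero, and give both estimates as a range.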